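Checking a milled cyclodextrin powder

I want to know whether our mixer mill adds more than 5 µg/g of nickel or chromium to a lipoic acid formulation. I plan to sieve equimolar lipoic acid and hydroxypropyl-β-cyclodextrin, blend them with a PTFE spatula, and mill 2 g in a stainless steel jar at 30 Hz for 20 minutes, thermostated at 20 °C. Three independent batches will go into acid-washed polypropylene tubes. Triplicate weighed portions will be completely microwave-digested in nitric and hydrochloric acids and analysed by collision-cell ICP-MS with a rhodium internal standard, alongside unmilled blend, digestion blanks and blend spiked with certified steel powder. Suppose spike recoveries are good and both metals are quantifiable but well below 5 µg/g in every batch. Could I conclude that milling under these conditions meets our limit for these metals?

Your limit corresponds to 10 µg of either metal in a 2 g batch. For steel containing roughly 18% chromium and 10% nickel, about 55 µg of wear would reach the chromium limit. A mill could plausibly shed that much, so the question is whether your method could miss it.

Sensitivity should be ample. Assuming a 200 mg portion made up to 50 mL, the limit becomes 20 µg/L, roughly a hundred times a typical quantification limit or more. Steel could resist dissolution, or lipoic acid could bind the released metals, but complete digestion destroys the organic ligand, and hydrochloric acid attacks the passive alloy. Good recovery from steel powder tests this directly.

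Carbon and chlorine can produce interferences at chromium masses, but the collision cell reduces these, and any remainder would raise the result. Signal suppression could lower it, but rhodium and the matrix spikes cover that. Metal from the sieve or ingredients would appear in the unmilled blend, and if the milled total is below the limit, the mill's contribution must be too.

Uneven sampling deserves the most thought, because a portion could miss a rare flake. However, a 10 µm steel particle weighs roughly 4 ng, so exceeding the limit would take over ten thousand of them, with more than a thousand in each portion. Hiding that mass would require a few coarse chips, each above roughly 0.1 mm. That is unlikely with a sound jar cushioned by soft organic powder, and the mill mixes fine debris as it forms. Nine consistently low portions give little reason to suspect it. Metal left on the jar wall never enters the collected product.

I would go ahead as planned. With those results, you could conclude with good confidence that milling this formulation in this jar, at the stated load, frequency, duration and temperature, adds less than 5 µg/g of each metal. The risk of a false pass looks small.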